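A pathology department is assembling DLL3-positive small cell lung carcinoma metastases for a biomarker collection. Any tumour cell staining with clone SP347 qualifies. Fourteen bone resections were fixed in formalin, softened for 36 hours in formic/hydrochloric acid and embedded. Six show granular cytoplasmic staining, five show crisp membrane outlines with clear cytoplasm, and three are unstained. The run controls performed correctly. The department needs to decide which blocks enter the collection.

The telling detail is membrane staining without cytoplasmic granules after 36 hours in strong acid. Genuine DLL3 expression is typically granular and cytoplasmic. Although acid weakens true staining, a day or two in this mixture can also give negative cells false membranous staining, despite prior fixation. Surviving signal therefore cannot be assumed real, and routinely processed controls cannot expose the error.

Score the two compartments separately. Admit the six cytoplasmic cases, noting that their intensity may be underestimated. Withhold the five membranous-only cases, however many cells stain, and report them as "indeterminate, possible decalcification artefact". Do not call them negative, since true signal may also have been erased. Such loss could explain the three unstained cases too.

Resolve the doubtful cases on undecalcified or validated, gently decalcified tumour, preferably from the same lesion. Recutting the original blocks cannot reverse the damage.

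The evidence is limited to a little cell line work and gives no error rate in tissue. A laboratory can check its own process by putting known negative material through the same exposure.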